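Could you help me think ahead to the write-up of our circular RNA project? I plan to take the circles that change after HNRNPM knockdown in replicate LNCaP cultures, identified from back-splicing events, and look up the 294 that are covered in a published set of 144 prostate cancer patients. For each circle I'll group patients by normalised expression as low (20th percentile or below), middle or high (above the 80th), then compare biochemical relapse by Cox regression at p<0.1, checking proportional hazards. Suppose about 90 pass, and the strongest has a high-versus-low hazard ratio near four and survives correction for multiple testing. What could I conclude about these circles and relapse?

Back-splice counts can partly follow parent-gene transcription, although they often track linear RNA only loosely. That would matter if you claimed that circles cause relapse or add information beyond their parent genes. Your question is whether their abundance is associated with relapse, and that holds whatever sets the abundance.

You could conclude that some HNRNPM-responsive circles are associated with biochemical relapse in this cohort. Chance predicts roughly 29 passes, so 90 suggests real signal, though about a third could be false and correlated circles aren't independent findings. The strongest is a candidate prognostic marker, with about fourfold higher relapse hazard in high expressers. Report its confidence interval, since each extreme group holds only about 29 patients.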